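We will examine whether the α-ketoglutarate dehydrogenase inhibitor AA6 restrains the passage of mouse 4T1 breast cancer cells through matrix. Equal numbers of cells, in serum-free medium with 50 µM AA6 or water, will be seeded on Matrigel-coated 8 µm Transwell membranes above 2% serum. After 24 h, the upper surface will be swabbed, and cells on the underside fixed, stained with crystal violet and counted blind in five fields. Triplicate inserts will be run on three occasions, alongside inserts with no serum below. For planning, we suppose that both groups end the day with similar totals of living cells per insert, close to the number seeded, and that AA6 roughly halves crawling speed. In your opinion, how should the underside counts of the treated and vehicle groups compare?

A metabolic inhibitor could lower underside counts by killing cells or slowing division. To mimic a halving of passage, however, it would need to roughly halve the living population. Both groups finish near the number seeded, so this explanation has little room.

Saturation could instead hide a difference if even slow cells had time to cross. At a rough crawling speed of 10 to 20 µm per hour, a membrane about 10 µm thick is a short journey. But cells must first attach, penetrate Matrigel, find a pore and squeeze their nuclei through. These steps take many hours, and usually only a minority cross in a day, so the upper pool is unlikely to run out. The serum gradient will weaken over that time, but similarly in both groups, and the inserts without serum will show how much passage it drives.

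The AA6 inserts should therefore have clearly fewer cells underneath than the vehicle inserts. About half is a reasonable planning estimate, although the ratio need not track speed exactly, because matrix degradation and the delay before crossing also matter. Under the stated assumptions, the reduction would show restrained passage through matrix.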